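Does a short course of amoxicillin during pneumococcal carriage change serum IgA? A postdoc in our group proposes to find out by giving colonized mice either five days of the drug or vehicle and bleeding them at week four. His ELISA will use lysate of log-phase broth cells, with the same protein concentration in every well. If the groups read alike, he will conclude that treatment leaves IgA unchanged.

Test both groups on biofilm lysate as well as broth lysate, and include a strong biofilm former such as TIGR4 if the study strain stains poorly with crystal violet. Serum IgA from colonized mice generally reacts weakly with broth lysate and more strongly with lysate of a good biofilm, despite matched protein. Broth lysate can also conceal a difference between groups of mice, though the evidence for that is slight.

For the added coating, grow a 1:100 dilution in Todd-Hewitt broth with yeast extract in a 100 mm polystyrene dish (24 hours, 37°C, 5% CO₂). After two washes, take up the adherent layer in 1 mL PBS and pellet it. Collect the separate broth culture at an optical density of 0.3–0.5. Use one detergent procedure for both, quantify protein, and leave each in its own wells at 2 µg/mL in PBS overnight at 4°C. Assay treated and vehicle sera at 1:1,000.

He should report both IgA readouts and, if the groups match on each, state that no antibiotic effect was detected.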